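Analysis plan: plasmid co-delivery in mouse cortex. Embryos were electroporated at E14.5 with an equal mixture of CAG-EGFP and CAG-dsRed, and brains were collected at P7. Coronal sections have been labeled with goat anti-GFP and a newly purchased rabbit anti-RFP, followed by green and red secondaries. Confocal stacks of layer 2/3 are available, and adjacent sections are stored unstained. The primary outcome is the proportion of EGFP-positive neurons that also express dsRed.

The usual analysis divides double-positive cells by green cells, but this assumes that red staining always means dsRed. Some rabbit anti-RFP antibodies bind EGFP too, and could push the ratio toward 100% regardless of plasmid uptake. Because co-electroporation is expected to give high overlap, the error would look like success. Red-only neurons would still appear, so they cannot exclude it.

Counting will therefore wait for the following steps, of which the EGFP-only control matters most.

1. We will electroporate each plasmid alone, then fix, stain and image those brains exactly as we did the experimental ones, including every antibody.
2. We will measure red intensity in dim, medium and bright EGFP-only neurons.
3. If these neurons are red, we will repeat the stain without anti-RFP. Loss of signal will implicate that primary. Remaining signal will direct us to secondary binding, bleed-through or autofluorescence.
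4. A cross-reacting antibody will be replaced and both controls repeated. Failing that, we will image native dsRed in the stored sections without anti-RFP, noting that weak expressers may be lost. Any comparison of antibody and native signal within a cell will use a far-red secondary, since a red one overlaps dsRed emission.
5. We will set thresholds on the controls, confirm that EGFP-only neurons score red-negative and dsRed-only neurons remain detectable, and then count each animal.

To gauge bias in the existing stacks, we will calculate p = (f − c)/(1 − c). Here p is true co-expression among green cells, f is observed overlap, and c is the fraction of EGFP-only cells scored red. This assumes comparable EGFP levels and complete dsRed detection. If c is near one, the estimate is unstable and we will restain.

Evidence for this cross-reaction is qualitative and limited to one antibody in culture. Our controls will determine whether it affects these sections.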